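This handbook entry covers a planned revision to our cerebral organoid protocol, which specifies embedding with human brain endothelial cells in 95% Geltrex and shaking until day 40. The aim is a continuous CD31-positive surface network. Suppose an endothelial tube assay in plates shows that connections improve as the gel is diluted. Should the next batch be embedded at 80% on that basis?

1. Check where the change lands. Plate assays mislead when they reject 80%, which works on organoids, and push you toward 60%, which generally branches more but breaks easily during collection and shaking. This change ends at 80%.
2. Accept the trend here. On organoids, 95% gives sparse, discontinuous vessels, while 80% supports networks and tolerates shaking.
3. Mix 20 µL of cold Geltrex with 5 µL of cold suspension containing 50,000 endothelial cells per organoid, since this gives 80%. Embed the next batch in that mixture as proposed.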